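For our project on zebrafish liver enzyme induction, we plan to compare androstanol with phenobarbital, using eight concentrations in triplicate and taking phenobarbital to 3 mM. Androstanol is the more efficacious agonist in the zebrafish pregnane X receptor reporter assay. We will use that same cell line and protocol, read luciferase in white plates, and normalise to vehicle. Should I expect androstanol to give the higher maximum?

You are forecasting from an existing ranking, so I first checked whether it has to travel between systems. Rankings can change when the second system handles compounds differently, for instance by removing some before they can act.

In primary zebrafish hepatocytes, this pair does reverse. The reporter roughly predicts their active concentrations, but millimolar phenobarbital gives about twice the testosterone 6β-hydroxylation of androstanol, possibly because hepatocytes clear the steroid faster.

That mismatch needs a change of system, and you are keeping the cells, protocol and readout that produced the ranking. Whatever those cells do to androstanol is already reflected in it. Expect androstanol to give the higher maximum, and run your eight concentrations as planned.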